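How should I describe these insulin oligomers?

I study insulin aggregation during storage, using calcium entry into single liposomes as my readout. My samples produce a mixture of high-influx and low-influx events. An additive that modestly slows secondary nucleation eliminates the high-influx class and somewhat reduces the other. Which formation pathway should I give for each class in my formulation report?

Calling the high-influx class secondary could get things backwards. Modest slowing with complete loss suggests that your additive neutralises existing oligomers, possibly primary ones. Check by adding it to preformed aggregates.

Then follow each class separately. A secondary product should rise with fibril mass, dominate with about 2% seeds, and decline with a chemically unrelated secondary-nucleation inhibitor. A primary product should appear earlier, dwindle with seeding and withstand that inhibitor. These expectations come from Aβ42, so leave both insulin pathways unassigned until your own tests agree.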